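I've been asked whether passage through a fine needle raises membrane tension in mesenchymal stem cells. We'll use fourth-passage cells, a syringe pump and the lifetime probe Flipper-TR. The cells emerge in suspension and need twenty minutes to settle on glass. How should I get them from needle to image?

A brief state must outlast a long wait, unless I preserve it, and I'm only assuming that preservation would ruin the reading. Whatever a detector senses can be tougher than the specimen. Biotin-tagged tissue still yields much the same protein profile after an avidin-based colour stain, probably because hot detergent frees the tag.

My living cells could relax while settling and give a false negative. Flipper-TR differences can survive paraformaldehyde in cancer cells stained alive and fixed while perturbed, so stem cells merit a pilot.

I'll stain at 1 µM for 40 minutes at 37 °C, then eject straight into paraformaldehyde, 4% final, for 15 minutes. Unpumped cells get identical fixation, as does a pair in full- and half-strength PBS. If the swollen cells don't read higher, I'll fix sooner before trusting any null.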